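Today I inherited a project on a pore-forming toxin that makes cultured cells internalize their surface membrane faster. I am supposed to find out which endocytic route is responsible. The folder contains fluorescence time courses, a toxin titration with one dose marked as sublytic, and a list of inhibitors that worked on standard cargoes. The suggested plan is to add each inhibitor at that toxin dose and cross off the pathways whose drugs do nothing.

Before crossing anything off, I need something the folder lacks, which is the condition of cells given toxin and drug together. The sublytic label describes toxin alone. If a drug makes that dose injurious, fluorescence might stay high through leakage or repair-associated uptake, and I could discard the right pathway. Chlorpromazine can lose its effect as damage rises in pneumolysin-treated glia. That evidence is thin and the mechanism unproven, so I will check my own system.

First I will dilute the toxin in steps to well below the marked dose. Borrowed hemolytic units will not help much, since cell types differ in sensitivity. Every dose gets four parallel groups: vehicle, inhibitor, toxin and both.

The decisive measurement is propidium iodide-positive cells divided by all cells, taken in each group while uptake is happening. I want a clear uptake response, less than about 5% permeabilization and no extra injury from the inhibitor. Where a drug sensitizes the cells, I will use less toxin and compare at matched cytotoxicity. If that leaves no response to measure, I need another drug.

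For analysis, I will divide fluorescence F(t) by its initial value and calculate R(t) = [F(t)/F(0)] with toxin ÷ [F(t)/F(0)] without toxin. The combination must be divided by inhibitor alone, to account for effects on resting uptake. Then I will compare areas under R(t) within each experiment.

I still need to confirm that each drug is active in my hands and try unrelated perturbations with the same damage checks. If inhibition fades only where injury grows, those doses cannot identify the route. I will cross off a pathway only when several validated perturbations fail across doses in intact cells.

Finally, my answer will cover bulk membrane only. The toxin itself may enter another way and would need its own assay.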